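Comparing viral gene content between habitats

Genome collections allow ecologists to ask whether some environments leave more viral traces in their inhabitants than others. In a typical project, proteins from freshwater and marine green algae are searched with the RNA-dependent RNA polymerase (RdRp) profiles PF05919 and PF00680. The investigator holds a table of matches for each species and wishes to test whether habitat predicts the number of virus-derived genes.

The customary approach counts matches below a stringent E-value, but both profiles have been trained partly on reverse transcriptase (RT) relatives and can match them strongly. An apparent habitat effect may therefore reflect RT abundance.

Before counting, construct a phylogeny of each source alignment and identify its groups from members of established function. Where RdRps and RTs both occur, build separate profiles and rescore every match. Only proteins with clearly higher RdRp bit scores should proceed to validation and the habitat test. A clean alignment needs no division, although its matches still require comparison with RTs.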